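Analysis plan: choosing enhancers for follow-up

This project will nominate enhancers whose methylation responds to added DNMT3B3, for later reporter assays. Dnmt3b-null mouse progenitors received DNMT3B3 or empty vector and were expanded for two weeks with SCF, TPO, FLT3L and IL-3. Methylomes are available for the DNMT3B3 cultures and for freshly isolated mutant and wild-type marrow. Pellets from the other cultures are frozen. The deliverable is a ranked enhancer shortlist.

A ranking by gain over fresh mutant marrow would promote enhancers that recover without DNMT3B3. Dnmt3b-null progenitors keep their DNMT3A and regain some methylation during expansion, probably because the enzyme stays abundant in cytokines. We will therefore sequence the empty-vector pellets before nominating anything.

1. We will define hypomethylated enhancers from fresh mutant (M) and fresh wild-type (W) marrow, and hold those coordinates fixed.
2. At each enhancer, we will measure the time-matched empty-vector level, C, and express recovery due to culture as (C − M)/(W − M).
3. We will require treated cultures to exceed C consistently across donors, then rank by (treated − C)/(W − C).
4. We will set aside enhancers where C is already near W, because the ratio becomes unstable there.

As a planning guess, culture may close a quarter to a half of the gap. That expectation is thinly supported and will not substitute for measurement. Halving the available effect roughly quadruples the replicates needed, so enhancers with wide confidence intervals will be labelled unresolved.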